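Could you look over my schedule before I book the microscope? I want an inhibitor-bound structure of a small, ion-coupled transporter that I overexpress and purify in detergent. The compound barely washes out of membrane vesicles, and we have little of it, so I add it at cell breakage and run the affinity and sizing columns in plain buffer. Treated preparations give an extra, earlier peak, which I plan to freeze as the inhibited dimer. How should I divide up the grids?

Divide them between protein dosed again after purification and protein left as it is. Persistence in energized vesicles does not guarantee binding in lysate or retention through columns, so your sample could be empty. Purified transporter may still bind without a gradient.

1. Incubate half of the purified peak with 100 µM inhibitor, in molar excess, for two hours on ice. A tight, hydrophobic compound may then survive one drug-free sizing run and concentration, which spares your stock.
2. Identify that peak. A shift proves neither dimerization nor occupancy, because the transporter may have caught a host complex. Look for color and extra gel bands, and search mass spectrometry data against the host proteome.
3. If you find a homogeneous partner, consider keeping it to aid alignment, and continue the early dose that promotes it.
4. Compare pocket density and conformation between the two halves, building inhibitor only where density supports it.

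The evidence is narrow and laboratories report mixed outcomes, so let that comparison decide whether your protein needs the second dose.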